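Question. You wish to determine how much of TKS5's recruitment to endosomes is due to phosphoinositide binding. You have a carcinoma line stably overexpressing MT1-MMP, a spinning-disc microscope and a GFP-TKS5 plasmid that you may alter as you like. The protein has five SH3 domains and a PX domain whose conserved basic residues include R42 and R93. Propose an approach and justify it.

Model answer. The task invites us to measure a function by breaking it and seeing what disappears. That difference includes everything else broken along the way, and since functions often share components, it tends to be too large. In Zymomonas bacteria, for example, deleting the catalytic part of ATP synthase also impairs other ATP production, for unknown reasons, so using that mutant as a blank can inflate the synthase's share.

Here the tempting blank is R42A/R93A. However, the PX domain also supports association with MT1-MMP on endosomes. The double mutant loses this along with lipid binding, so subtraction would assign all recruitment to lipids.

I would therefore change one residue at a time. R42A is the appropriate lipid test, because it eliminates detectable phosphoinositide binding yet retains association, and recruitment falls only slightly. R93A largely spares lipid binding but eliminates association and recruitment. I would verify these assignments by lipid strips and co-immunoprecipitation, using both full-length protein and the isolated domain. I would then quantify endosomal fluorescence at comparable expression. Finally, I would deplete PI3P with 6 µM SAR405 for 15 minutes while imaging wild type, and check that any loss agrees with the R42A estimate.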